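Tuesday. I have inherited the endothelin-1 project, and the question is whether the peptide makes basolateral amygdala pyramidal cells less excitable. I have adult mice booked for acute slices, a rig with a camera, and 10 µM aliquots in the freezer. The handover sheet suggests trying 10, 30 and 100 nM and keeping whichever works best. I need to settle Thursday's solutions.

What else in the slice responds to this peptide? The vessels do. From 1 nM upward they constrict, the recording deteriorates and spikes vanish. Picking the strongest response could simply select the worst artifact, so I will pick by what the vessels tolerate.

I will dilute an aliquot tenfold twice to reach 100 nM, then put 25, 50 or 100 µL into 50 mL for 50, 100 or 200 pM. Each dose gets its own slice, with pictures of a nearby large vessel before and during application. Any narrowing or movement sends me lower. I will keep the highest dose that also holds series resistance within 15% for half an hour. That will probably be 200 pM, though the evidence is thin enough that I need my own pictures.

For excitability, I will run 500 ms steps from 0 to 500 pA, with vehicle on the same schedule. I expect fewer spikes and a higher threshold current, with firing preserved on strong steps. A modest effect is no reason to go higher.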